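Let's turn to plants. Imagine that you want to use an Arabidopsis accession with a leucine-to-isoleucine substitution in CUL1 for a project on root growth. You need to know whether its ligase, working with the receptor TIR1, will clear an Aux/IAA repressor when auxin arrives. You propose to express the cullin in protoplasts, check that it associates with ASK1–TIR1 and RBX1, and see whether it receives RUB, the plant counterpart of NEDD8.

Now, which of those measurements looks at the repressor? None of them does. And we know from cultured human cells that a cullin can pass such an inspection and fail at its job. CUL3 with the mild change E358Q holds its adaptor SPOP, holds Rbx1 and is neddylated, but it does not lower EWS–FLI1. SPOP also catches less of that substrate, and perhaps that is why. This doesn't tell us which way your plant protein will go, so you have to ask it.

Start with the experiment that matters most. Give protoplasts empty vector, normal CUL1 or the variant, at several matched expression levels short of saturation. Keep auxin the same throughout, leave out proteasome inhibitors, and blot for the repressor. Look at wild type first. If it hasn't clearly pushed the repressor below the empty-vector level, you can't read the experiment, and you must change the conditions.

Second, ask how much repressor TIR1 binds with each cullin. Put equal amounts of repressor into the pull-downs, because a pile of undegraded protein can make a poor grip look respectable. And if binding is fine but the repressor stays high? Believe the abundance. It reflects both catching the substrate and putting ubiquitin on it, although it won't say which went wrong.

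Third, for support, take cells from the accession and from wild-type plants, deplete the cullin and the receptor separately, and confirm that each went down. If the repressor climbs only in wild type, suspect an impaired pathway, remembering that accessions differ at many genes. If it climbs in both, the variant could still be only partly active.

Then make your call. If the variant keeps pace with wild type at every dose, treat it as working for this repressor in this system. If it falls behind time after time, don't call it neutral, and measure the repressor's half-life to confirm the slowdown.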